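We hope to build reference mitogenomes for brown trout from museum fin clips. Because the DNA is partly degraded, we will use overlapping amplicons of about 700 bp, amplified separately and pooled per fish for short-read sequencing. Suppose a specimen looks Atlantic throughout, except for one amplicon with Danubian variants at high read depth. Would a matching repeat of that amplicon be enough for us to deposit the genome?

Retest an amplicon with diagnostic Atlantic markers along with the Danubian-looking one, taking both from the specimen's stock extract and including a blank. In human mitochondrial assemblies, the outlying fragment is usually the error, but it can be the only piece from the intended sample. A matching repeat then leaves the incorrect majority untouched. High depth cannot help, since it only measures the product you supplied.

This behavior is known from human work, where mosaics also arise with amplicons as short as yours and are harder to spot. Neither trout nor a different platform can be assumed exempt, so use the paired retest as your starting check.

First compare the outlier's raw reads with those of its neighbors at any shared lineage markers. Then sequence the fresh products completely, including overlaps. Replace the outlier if it turns Atlantic and the other amplicon holds. If both repeat, assess the variants as possible private changes. If the Atlantic calls fail, resequence the whole mitogenome and deposit only the rebuilt version.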